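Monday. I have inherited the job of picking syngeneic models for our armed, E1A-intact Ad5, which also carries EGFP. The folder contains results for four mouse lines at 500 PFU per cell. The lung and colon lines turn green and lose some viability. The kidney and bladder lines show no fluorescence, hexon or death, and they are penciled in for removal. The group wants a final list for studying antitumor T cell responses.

I cannot remove those two yet. Human adenovirus can enter a mouse cell, express early genes and go no further. Such a cell would fail every assay in this folder, yet it might become more visible to T cells and form treatable tumors. E1A has to decide my list.

First, I will infect all four lines and permissive human A549 cells at 0, 10, 100 and 1,000 PFU per cell, adjusting later if necessary.

Second, I will run E1A Westerns at 24 and 48 hours, with a sample washed straight after inoculation to account for carryover. Weak bands go to RT-qPCR with a no-reverse-transcriptase control. Viral DNA would not settle this, since particles stuck outside cells contain it too.

Third, any line making new E1A stays. I will remove one only if it is negative at 1,000 while A549 is positive.

Fourth, I will follow EGFP, therapeutic transgene, hexon and viability through day four to learn what each line can model. Questions about lysis, spread or payload need cells supporting those processes.

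Fifth, I will stain live cells for MHC I and CD80 at about 100 PFU per cell while E1A is detectable. An EGFP gate would discard the very cells I am asking about, so I will use none. Across three independent experiments, I will calculate fold change from median fluorescence as (treated − background) / (mock − background).

Sixth, I will compare vehicle, live virus, UV-inactivated virus and unarmed vector in immunocompetent mice, starting with five intratumoral doses of 7.5 × 10^8 PFU. CD8 depletion will test immune dependence. I can also check whether blood mononuclear cells from treated, tumor-free mice kill virus-exposed tumor cells.

The evidence behind this is thin, and E1A marks entry without being proven to cause immunity, so I need to measure the response in each retained line.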